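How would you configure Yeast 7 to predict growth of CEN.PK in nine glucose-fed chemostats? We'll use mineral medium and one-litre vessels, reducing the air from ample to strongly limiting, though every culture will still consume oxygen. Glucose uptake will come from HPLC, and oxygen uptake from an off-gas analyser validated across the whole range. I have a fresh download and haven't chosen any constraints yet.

Most people would first question the small oxygen readings, but your analyser's validation covers them.

What I'd watch is that you're pushing a maximizing model into a corner where its normal means of making energy is rationed. It will search the whole reaction list for substitutes, and a poorly evidenced entry serves it as well as a proven one. Such entries can go unnoticed for as long as the normal route suffices.

For you, that means convincing predictions in the airy vessels and excessive growth in the starved ones, where Yeast 7 leans on an unrealistic loop. You might wrongly infer that your strain wastes energy when short of oxygen.

Start by fixing r_1714 (glucose) and r_1992 (oxygen) to each vessel's measured rates, with negative signs for uptake. Then give r_1117 bounds of (0, 0) in all nine. That is the loop's mitochondrial aspartate transport step, which has no known backing in the literature as modelled. Plot growth error against the glucose-to-oxygen ratio with and without the block. If the curve still turns upward, run parsimonious FBA on the worst vessel and test unsupported loop reactions singly, leaving ATP maintenance until last.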